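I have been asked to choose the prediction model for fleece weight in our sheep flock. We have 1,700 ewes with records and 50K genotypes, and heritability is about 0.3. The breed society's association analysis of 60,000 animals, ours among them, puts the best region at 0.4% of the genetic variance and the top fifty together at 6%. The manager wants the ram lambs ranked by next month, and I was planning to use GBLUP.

Is there any reason to try something else? GBLUP gives every marker the same prior variance, which wastes an opportunity when only about 50 QTL control a trait. A few loci then carry much of the variance, and a tuned random forest can rank animals better, even with purely additive inheritance. A reference set as small as mine would favour the forest in that case, as would low heritability.

So I need to look at how the variance is spread. Our fifty best regions explain only 6%, and an analysis that large would hardly miss major loci. This trait is polygenic. Forest accuracy falls as QTL multiply while GBLUP's barely changes, so GBLUP is the right choice.

I will filter the genotypes, code them 0, 1 and 2, and subtract 2p from each marker to obtain Z, where p is the allele frequency. Then I will build G = ZZ′/[2Σp(1−p)], including the lambs, and fit the animal model with contemporary group and age as fixed effects. After the usual validation on the youngest recorded ewes, I will send the ranking.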